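A molecule can be abundant and still give little signal if the part that a probe needs is unavailable. Cell biologists meet this when they tag surface proteins through their lysines. Mouse TMC1 tags poorly even when it reaches the surface, probably because those lysines are pressed against the membrane or paired with opposite charges. Any method that relies on one kind of site is open to such undercounting.

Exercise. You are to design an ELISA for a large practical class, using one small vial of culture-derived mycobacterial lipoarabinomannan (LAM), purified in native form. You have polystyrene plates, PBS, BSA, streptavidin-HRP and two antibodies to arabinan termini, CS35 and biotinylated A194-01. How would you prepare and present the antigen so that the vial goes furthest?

Solution. The termini are to these antibodies what lysines are to the tag. Many bear succinate esters, so native LAM probably offers far fewer usable sites than its mass suggests, and the class would consume more than necessary. With TMC1 one changes the measuring method, but here the obstacle can be taken off.

Deacylate with mild alkali and use a sandwich format, which then saturates at about 8- to 10-fold lower concentration. Avoid coating treated LAM directly, since base also removes the fatty acids that probably hold it to polystyrene.

Add an equal volume of 0.5 N NaOH to a trial portion, starting with two hours at 37 °C. Neutralise, desalt and match to a mock-treated portion by carbohydrate. Capture with CS35 coated at 10 µg/mL and detect with A194-01 at 250 ng/mL. Dilute twofold from 12.5 ng/mL, continuing three or four steps further for treated LAM, and choose the class's range from that curve.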